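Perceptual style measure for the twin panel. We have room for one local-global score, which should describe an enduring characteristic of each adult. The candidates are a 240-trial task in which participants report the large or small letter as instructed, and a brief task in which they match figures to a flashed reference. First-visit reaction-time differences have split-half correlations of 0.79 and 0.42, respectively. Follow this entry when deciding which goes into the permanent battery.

1. Rank by task design, which favours matching. Expect its retest correlation to be roughly 0.6-0.7, against 0.3-0.4 for instructed letters. Split-halves can point the opposite way because both halves share whatever state a person is in that day.
2. Keep matching despite the 0.42. Applying 2h/(1+h) to that split-half h gives a reliability of 0.59, but a brief task's estimate is too imprecise to rule out a retest near 0.7.
3. Intermix 32 single-answer and 32 free-choice trials, because the forecast applies to that arrangement. Subtract the global from the local median correct time on single-answer trials, and confirm that this tracks preference for global choices.
4. Screen letter accuracy in each level-by-congruence cell, because values under 0.6 may indicate responses to the wrong level.
5. Repeat both tasks a week later, since the timed matching forecast has little evidence behind it. Bootstrap the correlations, keeping twins together.
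6. Divide retest by the geometric mean of the two reliabilities to obtain stability. Add trials only where stability is high, because length reduces measurement noise alone.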